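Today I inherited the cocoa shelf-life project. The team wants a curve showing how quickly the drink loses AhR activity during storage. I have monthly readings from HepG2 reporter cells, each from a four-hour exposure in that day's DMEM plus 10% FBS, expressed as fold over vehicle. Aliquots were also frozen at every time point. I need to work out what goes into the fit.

First I should remeasure the aliquots together, with the medium replaced by warm calcium- and magnesium-free phosphate-buffered saline (PBS). DMEM can lift the baseline a couple of hundredfold even without light exposure, and FBS may erase a third of that one day and almost everything another. Fitting the monthly ratios could turn changing controls into a decay rate.

I'll pilot dilutions from 10% drink to find a non-toxic dose below saturation. Then I'll rinse the cells and give triplicate wells 100 µL for four hours at 37°C, checking attachment before lysis. I need matched vehicle, a known agonist, and parallel wells with 10 µM CH-223191 to test receptor dependence. My value for each age will be firefly/Renilla divided by the PBS vehicle mean.

I also want the series in pure adult human serum, against its own vehicle. Agonists can swap places between fluids, so if storage changes the mixture, the curves might disagree. I'll label each by fluid. Fine discrimination is unproven, so I'll repeat on separate days before trusting a shallow slope.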